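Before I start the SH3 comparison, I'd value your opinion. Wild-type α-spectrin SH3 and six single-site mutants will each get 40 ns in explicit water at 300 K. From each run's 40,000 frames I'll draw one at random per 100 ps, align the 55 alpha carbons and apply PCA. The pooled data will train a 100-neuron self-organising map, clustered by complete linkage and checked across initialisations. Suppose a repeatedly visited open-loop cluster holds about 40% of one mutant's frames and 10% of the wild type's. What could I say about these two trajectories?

Over 100 ps, an SH3 domain undergoes many bond vibrations and small local fluctuations, while a substantial loop opening typically persists for hundreds of picoseconds or longer. Keeping one frame per interval could miss a brief excursion. However, the draw is blind to conformation, so each state is selected, on average, in proportion to the time spent in it. With 400 frames per run, the sampling error is at most roughly 2.5 percentage points at 40% occupancy and 1.5 at 10%. Thinning cannot plausibly create a 30-point gap.

The molecule also begins with a memory of its starting structure, and one opening that never reversed could dominate a 40 ns run. Repeated visits argue against that explanation here, although slower motions may remain unexplored.

The supported conclusion is that this mutant's trajectory spent about four times as long in the open-loop region as the wild type's, roughly 16 ns against 4 ns. The shared map gives that region the same definition for both, so the comparison stands as a description of these two trajectories. Extending it to the proteins' equilibrium populations would be a further claim requiring longer or independent runs.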